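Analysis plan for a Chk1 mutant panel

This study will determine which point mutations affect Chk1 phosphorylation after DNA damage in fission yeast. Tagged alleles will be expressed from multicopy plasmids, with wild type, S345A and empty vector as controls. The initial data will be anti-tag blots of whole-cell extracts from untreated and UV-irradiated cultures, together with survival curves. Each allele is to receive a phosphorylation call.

A clear induced mobility shift will be scored as positive. Alleles without one will remain unresolved, even where wild type shifts on the same membrane, because a mutation can reduce an already small shifted fraction below detection.

All unresolved alleles and the controls will be retested with and without UV. Chk1 will be immunoprecipitated from 10 mg of protein in the presence of phosphatase inhibitors, using enough mouse anti-tag antibody to deplete it. Equal portions of the eluate will be run on 8% gels and probed with phospho-S345 antibody and rabbit anti-tag antibody.

A reproducible induced phospho-band of any strength will count as positive. "No detectable S345 phosphorylation" will require absence of that band, recovery comparable to wild type, a wild-type response and blank negative controls. Poorly recovered alleles will stay unresolved, and no claim will be made about other sites.

A negative call in an allele with good survival will prompt a review of sensitivity, although survival will never determine the call. Because the direct blot's false-negative rate is unknown, we will report how many nonshifting alleles prove positive.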